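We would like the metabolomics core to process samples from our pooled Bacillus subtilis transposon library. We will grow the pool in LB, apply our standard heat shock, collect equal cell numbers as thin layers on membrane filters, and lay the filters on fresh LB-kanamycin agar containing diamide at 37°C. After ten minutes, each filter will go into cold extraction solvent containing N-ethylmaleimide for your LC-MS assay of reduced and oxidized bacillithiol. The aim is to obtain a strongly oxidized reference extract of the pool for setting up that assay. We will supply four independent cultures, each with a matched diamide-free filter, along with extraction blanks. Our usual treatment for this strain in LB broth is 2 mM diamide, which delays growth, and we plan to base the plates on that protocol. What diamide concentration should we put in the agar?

Diamide is consumed as it oxidizes thiols, so my first question is whether cells on a filter get as much as they would in shaken broth. In ten minutes, a small molecule diffuses through roughly a millimeter of agar. At 2 mM, that depth holds about 200 nanomoles per square centimeter, whereas a thin layer of around a hundred million cells on that area should hold only a few nanomoles of accessible thiol. Even allowing for the cells reducing their disulfides again, I expect supply to be adequate. A thick paste could shelter reduced cells on top, but you have specified thin layers.

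Your broth dose was also established in LB, so it already allows for reaction with the medium. Growth delay is only indirect evidence of bacillithiol oxidation, but diamide acts quickly, and ten minutes should fall before much recovery. The heat shock and differences among mutants may shift the exact ratio, which matters little for a pooled reference.

The assay will see reduced bacillithiol as its N-ethylmaleimide adduct and the oxidized form as the free disulfide. Diamide carried over on the filter could oxidize a little more before alkylation finishes. That would complicate a claim about the ratio in living cells, but it does no harm to an extract meant to be oxidized. Some bacillithiol will also become attached to proteins and leave with the pellet, so the disulfide peak may rise by less than the reduced peak falls. More diamide would not reliably fix that and could make cells leak. Your matched untreated filters will show how much oxidation comes from handling alone, and the blanks will help identify background peaks.

I would use 2 mM diamide in the agar, and I am fairly confident it will give you a strongly oxidized reference. The one difference from broth that needs care is the reagent's exposure to heat and storage, which could lower the dose before the cells arrive. Mix it in once the agar has cooled to about 50°C, and use the plates that day.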